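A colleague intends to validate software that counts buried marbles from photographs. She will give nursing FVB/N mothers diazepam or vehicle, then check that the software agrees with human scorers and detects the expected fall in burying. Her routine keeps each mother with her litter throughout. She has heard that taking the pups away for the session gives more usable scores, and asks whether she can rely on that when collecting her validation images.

The detail that matters is the litter in the control cages. Healthy C57BL/6J dams with pups bury about one marble in 20, in home or novel cages. If her mice behave likewise, software that always reported zero would look accurate, and diazepam would look inactive.

Removing the pups raises burying in C57BL/6J, but FVB/N mothers need not follow suit. She should first hand-score five to eight untreated dams with pups and as many without. For separation, keep the litter warm in another room, leave the dam on 5 cm of sawdust for 30 minutes, then allow 20 minutes with 20 marbles. Count those at least two-thirds covered.

Diazepam's effect also needs confirming by hand in mothers. Virgin females are an unsafe substitute, since repeated low-dose citalopram reduces burying in separated C57BL/6J dams without detectably affecting virgins.

If the pilot gives zero to two marbles with pups and clearly more without, she should separate both groups equally and validate the software on those images, reporting burying during pup separation.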